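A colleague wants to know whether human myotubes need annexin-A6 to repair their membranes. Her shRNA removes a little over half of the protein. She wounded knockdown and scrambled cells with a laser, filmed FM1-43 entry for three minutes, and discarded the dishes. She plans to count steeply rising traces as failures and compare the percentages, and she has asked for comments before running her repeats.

Her count could understate the defect. Partial depletion can leave about half the traces creeping upward or leveling off very high, and many of those cells may die after filming ends. The repeats should make each cell's later fate the main endpoint.

She should plate on gridded glass. Since annexin-depleted myoblasts may not fuse, she should check fusion and, if it suffers, transduce about eight hours into differentiation. Before wounding in 2 mM calcium, she should photograph each field, note its grid code, and number the targets and some unwounded neighbors. One hour after wounding, she should photograph it again and score every numbered cell as attached or missing.

The loss fraction is missing wounded cells divided by all wounded cells. She needs about 100 cells per condition across five independent experiments, with repaired, unrepaired and undetermined traces reported alongside.

Results from other labs are mixed, so she should verify that neighbors stay attached in both groups, remaining cells pass a viability stain, and clearly unrepaired traces predict loss.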